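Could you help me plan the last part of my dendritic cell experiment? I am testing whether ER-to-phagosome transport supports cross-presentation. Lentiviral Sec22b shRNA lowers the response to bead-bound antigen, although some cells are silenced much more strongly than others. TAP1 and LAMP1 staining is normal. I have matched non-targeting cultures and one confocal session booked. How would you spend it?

Co-stain IRAP and syntaxin 6 with Sec22b, then plot their mean intensities against Sec22b cell by cell. Use identical, unsaturated acquisition for both cultures, and let your patchy silencing serve as a titration. The storage endosomes bearing these markers can virtually disappear while TAP1 and LAMP1 hold steady. Removing IRAP itself accelerates phagosome maturation and compromises cross-presentation, so two strong positive correlations would leave your transport interpretation unsettled. Preserved staining makes that alternative unlikely. Follow any depletion with hairpin-resistant Sec22b, since support for this effect comes from just one shRNA and causation remains untested.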